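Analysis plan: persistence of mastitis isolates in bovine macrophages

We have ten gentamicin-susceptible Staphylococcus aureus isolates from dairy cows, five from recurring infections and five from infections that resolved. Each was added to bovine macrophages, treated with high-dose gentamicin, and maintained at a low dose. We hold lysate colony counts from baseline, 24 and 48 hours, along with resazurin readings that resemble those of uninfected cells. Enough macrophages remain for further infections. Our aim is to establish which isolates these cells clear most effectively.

Rationale. The existing counts cannot settle this question. Bacteria that leave a macrophage alive die in the gentamicin, so an isolate that often exits will appear well cleared. Resazurin averages over the well and can miss a minority of dying cells that shed bacteria. We will therefore repeat the infections and measure release.

Growth check. Division in the medium would exaggerate release. For each isolate, we will first incubate macrophage-free supernatant in antibiotic-free assay medium and plate it at 0, 20, 40, 60 and 120 minutes. Optical density is unsuitable because it can miss the first divisions of sparse bacteria. If counts rise, we will shorten the collection window and confirm that release remains detectable.

Procedure.

1. Wash and lyse baseline wells after high-dose gentamicin, and plate for the starting count, L0.
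2. Maintain separate wells in low-dose gentamicin for harvest at 6, 24 and 48 hours.
3. Two hours before harvest, or less if the growth check requires, wash at least twice and add antibiotic-free medium. Plate the final wash to detect leftover extracellular bacteria.
4. At harvest, collect all the supernatant before any washing. Plate it, centrifuging to concentrate if needed, for released colony-forming units per well, S.
5. Lyse and plate that well's macrophages for the intracellular count, L.

Analysis. We will rank by retention, L/L0, and show the release fraction, S/(S+L), and total viable recovery, (S+L)/L0, alongside. Low retention with little release will be considered consistent with clearance. An isolate with low retention and high release will not be labeled a poor survivor. If release stays low and similar across isolates, the lysate ranking will stand.

Limits. Adding S does not recover bacteria released and killed earlier, so an unchanged order will not exclude bias. Any estimate of cumulative loss will use several windows. Where possible, live imaging will distinguish ejection from detachment of infected cells. These cultures cannot establish what happens in the udder.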